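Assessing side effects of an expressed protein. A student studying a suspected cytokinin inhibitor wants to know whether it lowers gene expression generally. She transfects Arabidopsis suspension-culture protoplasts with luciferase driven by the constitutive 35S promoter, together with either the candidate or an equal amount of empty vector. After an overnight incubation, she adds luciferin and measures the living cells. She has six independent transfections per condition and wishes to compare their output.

Light from a transfected cell reflects the active luciferase that has accumulated up to the time of reading. This matters when a brief hormone response must be detected on top of earlier production. With an ARR5 reporter, an overnight wait raises basal light and masks most cytokinin induction, so readings should begin at about six hours, with ARR2 co-expressed to enlarge the response.

The student's promoter, however, is constitutive, and she applies no stimulus. Accumulated luciferase is the very quantity she wants to compare. Her overnight incubation is appropriate, and she has no need for ARR2.

She should allow equal time in luciferin for all wells, verify that readings lie within the detector's linear range, and subtract the signal from untransfected cells. She then divides mean light with the candidate by mean light with empty vector, estimating a confidence interval from the independent transfections.

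A ratio near one with a narrow interval argues against general suppression, provided the candidate is expressed. A clearly lower ratio calls for checks of viability and transfection efficiency before it is attributed to reduced expression.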